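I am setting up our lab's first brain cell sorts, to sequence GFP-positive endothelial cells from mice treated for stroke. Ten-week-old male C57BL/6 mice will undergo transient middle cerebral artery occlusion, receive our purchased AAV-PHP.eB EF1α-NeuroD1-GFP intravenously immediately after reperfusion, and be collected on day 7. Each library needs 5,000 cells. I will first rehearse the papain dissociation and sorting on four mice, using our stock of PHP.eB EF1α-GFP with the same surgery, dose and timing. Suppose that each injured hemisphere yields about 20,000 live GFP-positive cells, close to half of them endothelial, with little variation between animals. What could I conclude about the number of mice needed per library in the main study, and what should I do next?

Your rehearsal would suggest one mouse per library, since 20,000 × 0.5 = 10,000 endothelial cells, against the 5,000 you need. The question is whether that yield will carry over.

Surgery, dose, timing and capsid are matched, and PHP.eB works well in C57BL/6 mice. Four consistent animals make a lucky preparation unlikely. Losses from papain and sorting are already included, provided your figure represents recovered cells.

What you have not matched is the vector's cargo. Your rehearsal counts cells expressing GFP alone, whereas your study needs cells that remain alive, green and recognizably endothelial after a week of NeuroD1 expression. EF1α is broadly active, so transduced endothelium should express this potent neuronal transcription factor too. It might reduce survival or lower the markers you sort on, in which case the most strongly affected cells could fall outside your gate.

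GFP may also be dimmer when it shares a construct with NeuroD1, and a purchased lot may differ in potency from your stock at the same nominal dose. These are risks rather than known losses, but your rehearsal would look equally good whether or not they apply. Your margin is only 10,000 ÷ 5,000 = 2-fold, which they could plausibly consume.

You could therefore conclude that your preparation works and that one mouse suffices with the GFP control vector. You could not yet fix the number for the NeuroD1 group.

Next, run three or four mice with the actual NeuroD1 lot under the same conditions before committing the main cohort. As a precaution, record endothelial marker intensity across all live cells, including GFP-negative ones, to help distinguish a shifted population from a missing one. Set mice per library by dividing 5,000 by the lowest recovered endothelial yield and rounding up.

I expect a lower yield than in your rehearsal, with moderate confidence, but I cannot tell whether it will fall far enough to require pooling.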